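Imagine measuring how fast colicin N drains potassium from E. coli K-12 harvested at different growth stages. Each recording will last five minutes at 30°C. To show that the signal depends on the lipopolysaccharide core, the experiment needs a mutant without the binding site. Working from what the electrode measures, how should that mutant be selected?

Measured potassium equals background plus colicin-induced release. A negative control must make the second term zero, so its treated and untreated traces must agree.

Blocking precursor supply doesn't ensure this: ΔgalU, defective in making UDP-glucose, responds almost like wild type. Deleting the core transferase gene waaG or waaF does abolish efflux at 100 molecules per cell over seven minutes at 37°C. Only ΔwaaF among these three also resists by growth, so start there.

Record these mutants beside the parent, with and without colicin, at your dose, temperature, duration and growth stages. Accept ΔwaaF where treated minus untreated is zero within noise and the parent responds.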